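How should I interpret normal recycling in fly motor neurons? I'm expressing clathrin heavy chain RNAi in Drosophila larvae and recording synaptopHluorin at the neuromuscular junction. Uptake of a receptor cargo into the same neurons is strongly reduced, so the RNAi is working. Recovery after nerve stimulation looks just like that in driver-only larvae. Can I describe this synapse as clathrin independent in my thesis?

The usual move is to trust the blocked cargo, but it may need far more clathrin than recycling does. In mouse neurons, transferrin uptake is largely lost with a quarter remaining, while retrieval collapses only around an eighth, even at physiological temperature. Evidence across labs is mixed, so check the thresholds in flies yourself. Vary RNAi strength or duration, aiming for at least 90% loss. Divide background-subtracted clathrin staining by that in control neurons, then plot both readouts against the result. Unchanged recovery demonstrates tolerance only down to your lowest measured level.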